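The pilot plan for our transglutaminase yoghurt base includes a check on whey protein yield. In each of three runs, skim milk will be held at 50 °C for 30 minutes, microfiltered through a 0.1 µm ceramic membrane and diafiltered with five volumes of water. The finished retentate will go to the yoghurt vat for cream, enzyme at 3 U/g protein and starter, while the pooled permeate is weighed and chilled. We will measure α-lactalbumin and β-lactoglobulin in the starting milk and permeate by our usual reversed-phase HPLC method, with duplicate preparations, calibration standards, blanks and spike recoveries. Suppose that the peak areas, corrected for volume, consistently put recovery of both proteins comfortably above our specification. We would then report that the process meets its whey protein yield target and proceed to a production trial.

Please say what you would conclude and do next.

The main question is whether anything besides good passage through the membrane could produce such high recoveries. Transglutaminase might look like a complication, since cross-linking changes how proteins extract and elute. Here, though, it goes into the retentate after separation, so neither the starting milk nor the permeate ever meets it.

Casein or its fragments eluting under the whey peaks could inflate the permeate figures, and spike recoveries would not necessarily expose that. But a 0.1 µm membrane retains micelles, warm filtration keeps most β-casein within them, and an established reversed-phase method normally resolves these proteins. It seems unlikely that interference would lift both peaks comfortably over specification in all three runs. An underestimate in the starting milk would also flatter recovery, although the spikes and duplicate preparations give reasonable protection against extraction losses. Diafiltration makes the permeate dilute, so a small baseline error gets multiplied by a large volume, but blanks, calibration and weighing the whole pool address that.

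Reversed-phase peaks also do not by themselves prove that a protein is native. However, thirty minutes at 50 °C should cause little lasting denaturation, and large aggregates would tend to stay in the retentate, lowering the measured recovery. In any case, the stated target concerns yield, which is what this assay measures.

I would accept the result with good confidence. Report that the pilot process meets its target for recovery of α-lactalbumin and β-lactoglobulin in the permeate, give the values from all three runs, and proceed to the production trial as planned.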